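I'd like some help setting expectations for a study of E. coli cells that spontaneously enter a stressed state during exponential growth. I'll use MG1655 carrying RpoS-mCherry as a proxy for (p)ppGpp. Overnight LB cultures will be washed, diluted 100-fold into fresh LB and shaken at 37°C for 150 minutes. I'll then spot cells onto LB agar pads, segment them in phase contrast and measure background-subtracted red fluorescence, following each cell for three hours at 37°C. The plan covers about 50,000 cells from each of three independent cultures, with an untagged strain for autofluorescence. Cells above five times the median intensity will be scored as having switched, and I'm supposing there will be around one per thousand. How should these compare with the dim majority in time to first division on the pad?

Reading a bright cell as a recent switch assumes a population in balanced growth, with enough generations behind it to erase its history. This culture starts in stationary phase, where RpoS is abundant, so nearly every inoculated cell begins bright. Growing cells lose that signal through degradation and dilution, whereas dormant or dead cells can keep it.

Allowing roughly 30 to 60 minutes of lag, 150 minutes provides only about four or five doublings, or a 16- to 32-fold expansion. Dilution alone would leave a non-growing cell well above five times the median. If just 2 to 3% of the inoculum had not restarted, those cells would now make up about one per thousand, the entire expected class of roughly 50 per culture. That is a plausible fraction for an overnight LB culture. Washing does not remove them, and the untagged strain cannot reveal the problem because their mCherry is real.

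The reporter also assumes that fluorescence follows current RpoS levels, and hence (p)ppGpp. However, mCherry takes tens of minutes to mature and can persist in aggregates or cleavage products, while RpoS responds to several other stresses. These properties further favour old, arrested cells over newly switched ones.

The dim majority should first divide within roughly 20 to 40 minutes on the pad. Bright cells should take much longer, often an hour or more, and many will probably not divide within three hours. However, that difference will most likely reflect stationary-phase carryover, including dead cells, and cannot be attributed to spontaneous switching during exponential growth. Testing switching requires serial dilution at low density for at least 15 to 20 generations, checking whether the bright fraction falls or reaches a plateau, and filming dim, dividing cells as they become bright. Non-dividers should be recorded as censored and checked with a viability stain.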